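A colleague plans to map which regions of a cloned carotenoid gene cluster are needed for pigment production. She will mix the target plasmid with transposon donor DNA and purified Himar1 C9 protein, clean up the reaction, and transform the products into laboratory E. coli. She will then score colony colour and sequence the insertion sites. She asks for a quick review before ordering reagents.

The enzyme suits this job. C9 becomes a concern when cells must maintain its gene and its transposon on one replicating plasmid. Such transformants die out during passage in at least one Chlamydia strain, where the milder E137K variant allows survival. Here, however, C9 is a protein acting in a tube, and the cleanup removes it before any DNA enters a cell. Her E. coli never have to carry the transposase gene, so a weaker enzyme would sacrifice activity for no benefit. She should order C9 and run the reaction as planned.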